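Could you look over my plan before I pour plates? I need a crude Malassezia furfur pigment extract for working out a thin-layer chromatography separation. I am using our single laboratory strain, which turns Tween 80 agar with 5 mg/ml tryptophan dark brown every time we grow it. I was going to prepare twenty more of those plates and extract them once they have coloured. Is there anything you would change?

The usual route is Tween 80 agar, and its flaw is that some capable strains look weak on it at up to 0.5 mg/ml tryptophan. That matters when ranking isolates or calling one a poor producer. You are harvesting from one strain that already browns reliably at 5 mg/ml, so no hidden producer can be missed. Keep your recipe, incubate as you normally do and extract when the plates are dark. Extract an uninoculated plate alongside them so you can recognise spots from the medium. You do not need a second base.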